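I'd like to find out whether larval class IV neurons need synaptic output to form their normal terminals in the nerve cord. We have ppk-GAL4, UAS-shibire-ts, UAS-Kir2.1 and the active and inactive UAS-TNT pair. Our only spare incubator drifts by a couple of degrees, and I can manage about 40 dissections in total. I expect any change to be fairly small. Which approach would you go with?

I'd cross ppk-GAL4 to active TNT, inactive TNT and their background strain (reporter only), about 13 larvae each. TNT blocks evoked transmitter release, which is what you're asking about, and the inactive version controls for expressing the protein. The reporter-only group is worth its share because inactive TNT may retain some activity and shift branching slightly, which could hide a small effect. Shibire-ts would need days at a reliable restrictive temperature, which your incubator can't provide, and it disrupts endocytosis generally. Kir2.1 is the better choice if you later want to ask about electrical activity, and a useful check because TNT could affect axon growth directly.

- Use driver virgins carrying a membrane marker, such as ppk-CD4-tdTomato, for all three crosses. Raise them side by side at about 25°C in several uncrowded vials, so that any drift affects them equally.
- Confirm the block before dissecting. Touch third instars with a probe at about 46°C. Active TNT should greatly reduce rolling, while both controls should roll normally.
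- Collect eggs for four hours and dissect size-matched third instars, since terminals grow with the animal. Fix promptly in 4% PFA for 20 to 30 minutes, processing all genotypes in every session.
- Image the same segments, say A3 to A5, with identical settings. Choose one main measure beforehand, such as terminal volume normalised to neuropil width, and score it blind. Average the segments to give one value per larva.

Thirteen per group gives you a good chance of detecting a difference of about 1.15 standard deviations, or roughly 17% if larvae vary by 15%. Report all three pairwise differences with confidence intervals, since a smaller effect could escape you. If inactive TNT falls between the other two, comparing the toxin lines alone may understate the change. TNT also spares much spontaneous release, so a negative result applies only to evoked output.

The two TNT lines have different insertion sites, so use backcrossed stocks if you have them, and follow up any positive result with UAS-only controls. If the overlapping terminals look too dense to measure in existing images, set up sparse flip-out labelling before spending your 40, as single terminals reveal changes that the whole ladder hides.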